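In a crystal violet biofilm assay with added protein, the blank can stain more than the sample. With PLL lectins and the weak biofilm former Photorhabdus laumondii TT01, sterile medium plus protein retains more dye than bacterial culture plus the same protein, while treated cultures show no detectable difference from buffer controls. The sterile reading therefore cannot be the background present in the culture. Subtracting it as usual gives negative biofilm, an impossible value. If the protein blank is also higher than the buffer blank, subtraction makes the protein look inhibitory. Watch for this when you add protein to a stained biofilm assay, especially if the biofilm is thin.

A possible explanation is non-specific binding of dye to the plastic, perhaps helped by the protein. Alternatively, sterile medium alone may leave plastic more stainable than a culture does. The steps below apply either way.

1. Set up cultures with protein and cultures with an equal volume of its buffer. On the same plate, include sterile medium with the same dose of each protein, and sterile medium with buffer. Use at least three wells per group, and incubate, wash and stain them identically.

2. Compare the raw absorbances before subtracting anything. If either sterile group clearly exceeds its matching culture, it is not a valid blank, so do not subtract it or clip the resulting negatives to zero.

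3. Compare protein-treated cultures directly with buffer-treated cultures, using unsubtracted readings. This is a workable way to test for a change in staining, although it is not known to estimate biofilm more accurately than other ways of handling background.

4. Report the sterile wells separately, beside the cultures, as an interference control. If treated and buffer cultures do not differ, report no detectable change in staining, bearing in mind that a thin biofilm can hide a modest effect.

This pattern is known for one family of lectins with one strain. Other proteins, strains, media and plastics could behave the same way, so run the four groups before trusting a blank in a new system. Whenever sterile wells stain more than their matching cultures, leave them out of the subtraction, compare culture with culture, and show the sterile readings alongside.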